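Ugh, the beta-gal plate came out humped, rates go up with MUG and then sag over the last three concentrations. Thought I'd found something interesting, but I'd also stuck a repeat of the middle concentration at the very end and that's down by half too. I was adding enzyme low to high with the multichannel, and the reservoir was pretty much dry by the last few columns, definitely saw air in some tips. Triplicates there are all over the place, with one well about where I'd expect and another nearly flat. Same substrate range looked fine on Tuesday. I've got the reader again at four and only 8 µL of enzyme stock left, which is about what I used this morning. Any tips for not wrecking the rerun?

That looks like short enzyme delivery, given the air, the scatter and the low repeat, so the main job is to stop losing your enzyme to reservoir dead volume.

Skip the trough. Split the diluted enzyme into a PCR strip or V-bottom column, spin it down, and multichannel from there. Calculate what the wells need plus about 20%. If 8 µL won't cover that, drop a concentration or two, or dilute the enzyme about 1.5-fold further and read longer, since MUG usually gives signal to spare. Spin the stock tube first, and keep a microlitre or two back if you can.

Alternatively, put the enzyme into the wells with a single-channel pipette and start the reactions by multichannelling MUG from a prepared dilution plate. That is the better choice if volume is really tight, because the excess you need is then cheap substrate.

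Before four, rehearse with buffer at the exact volumes, set up the reader, and leave diluting the enzyme until last. Check the tip levels on every draw. Lay out each replicate as its own complete series so that running short can't mimic a concentration effect, and keep the middle concentration at both the start and end. If those agree and the triplicates tighten, you can trust the curve, and I'd expect it to look like Tuesday's.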